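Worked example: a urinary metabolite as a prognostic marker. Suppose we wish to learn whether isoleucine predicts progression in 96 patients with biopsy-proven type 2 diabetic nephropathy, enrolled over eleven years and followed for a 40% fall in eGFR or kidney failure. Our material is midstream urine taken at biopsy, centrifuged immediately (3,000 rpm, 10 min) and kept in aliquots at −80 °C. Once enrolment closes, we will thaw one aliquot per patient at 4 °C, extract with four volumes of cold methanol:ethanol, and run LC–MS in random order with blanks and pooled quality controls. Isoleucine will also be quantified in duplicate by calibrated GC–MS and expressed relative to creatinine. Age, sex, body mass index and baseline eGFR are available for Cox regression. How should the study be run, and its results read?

Run the study as planned, and read the adjusted hazard ratio as a measure of isoleucine's prognostic association with progression.

The eleven-year spread in storage might give us pause, since the oldest samples also come from the patients followed longest. To distort the result, however, storage would have to change isoleucine appreciably compared with the differences between patients, which can be severalfold. Isoleucine is a chemically robust amino acid, and these samples were promptly cleared of cells, held at −80 °C and thawed only once. Any drift should be far too small to matter.

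Check the blanks, pooled controls and duplicate agreement, then use the GC–MS isoleucine-to-creatinine ratio as the primary measurement, with LC–MS as corroboration. Enter its base-2 logarithm into a Cox model with the four covariates, timing events from biopsy, censoring at last follow-up and checking proportional hazards. Report the hazard ratio per doubling with its 95% confidence interval. An interval wholly above one means that higher isoleucine predicts earlier progression beyond those covariates, while a wide interval spanning one is inconclusive.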